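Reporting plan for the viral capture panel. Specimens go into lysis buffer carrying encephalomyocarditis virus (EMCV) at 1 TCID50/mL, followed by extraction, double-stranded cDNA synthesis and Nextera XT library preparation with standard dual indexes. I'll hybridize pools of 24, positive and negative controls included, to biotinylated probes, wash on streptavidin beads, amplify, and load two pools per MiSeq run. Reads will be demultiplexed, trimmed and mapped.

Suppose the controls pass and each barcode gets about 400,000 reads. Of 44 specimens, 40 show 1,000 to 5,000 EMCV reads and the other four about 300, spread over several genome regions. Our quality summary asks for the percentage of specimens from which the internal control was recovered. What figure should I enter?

If an entry of 100% later proved wrong, the likeliest explanation would be that EMCV was lost from the four low specimens and their reads came from neighbouring libraries. Indexes can be exchanged when pooled libraries are amplified after capture, and standard combinatorial indexes allow a single exchange to produce another valid barcode. A negative control made with the same lysis buffer would not expose this, because it is supposed to contain EMCV. Reads from several genome regions would not exclude it either, since misassigned reads would come from across the genome.

The question is whether this could supply 300 reads. Taking 3,000 as a typical count, each pool contains roughly 60,000 to 70,000 EMCV reads. Misassignment on a MiSeq is usually a fraction of a percent, and pooled amplification might raise it to around 1%. That would move roughly 600 to 700 reads among 24 barcodes, or about 25 to 30 each. Uneven index sharing or exchange with the second pool could raise some counts, but reaching 300 would require a rate approaching 10%. No specimen is an overwhelming EMCV source, and exchange on that scale should also scatter positive-control virus into the negative controls, which have passed. Counting those stray reads in the existing data would give a direct estimate of the background.

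The four low counts are therefore roughly ten times a reasonable allowance for misassignment. They are much better explained by real but reduced recovery of a dilute spike, through extraction losses, inhibition or more competing nucleic acid.

The figure to enter is 100% (44 of 44), provided no previously set acceptance threshold exceeds these counts. An accompanying note can record that four specimens gave lower recovery, at about 300 reads each.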